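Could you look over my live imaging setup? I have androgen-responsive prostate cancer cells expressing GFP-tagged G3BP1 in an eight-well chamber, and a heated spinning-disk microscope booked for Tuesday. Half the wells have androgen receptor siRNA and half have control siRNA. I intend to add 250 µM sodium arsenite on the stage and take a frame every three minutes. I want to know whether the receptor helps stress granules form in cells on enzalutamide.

Drop the arsenite to about 20 µM, because above roughly 100 µM the receptor's contribution is masked. Pretreat for 24 hours with 10 µM enzalutamide, which makes that otherwise ineffective dose trigger granules. Your reporter line may differ, so first try 0, 10, 20, 50 and 100 µM in control-siRNA wells. Keep the lowest dose that works with enzalutamide while either agent alone leaves background levels. Then film both siRNA groups under that combination, comparing granule-positive fractions at 30 and 60 minutes. Expect catch-up around 75 minutes, and call that delayed assembly.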